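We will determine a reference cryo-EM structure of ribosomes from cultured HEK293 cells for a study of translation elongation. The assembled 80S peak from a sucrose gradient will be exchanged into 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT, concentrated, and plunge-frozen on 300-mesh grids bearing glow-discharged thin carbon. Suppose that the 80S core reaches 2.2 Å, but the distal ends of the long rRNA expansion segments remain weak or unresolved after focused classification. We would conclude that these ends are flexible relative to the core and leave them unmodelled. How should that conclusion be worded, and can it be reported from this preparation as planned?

Density disappears from an average when the material occupies different positions in different particles, when it is physically absent, or when the reconstruction is too poor to show it. A 2.2 Å core rules out a general failure of imaging or alignment. Failure of focused classification is also unsurprising for a mobile RNA arm, since a thin helix moving continuously offers little signal and no discrete states to sort.

Absence through nuclease cleavage is the strongest rival. Sedimentation at 80S does not exclude it, because nicked ribosomes remain assembled. However, a nick in a base-paired arm generally leaves the pieces associated, and nothing stated suggests wholesale trimming. More decisively, fully intact segments would be expected to fade in the same way. They extend far from the surface with few anchoring contacts, so small bends near the base displace the tips by many ångströms. An RNA integrity measurement would therefore not change which residues can be modelled.

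The preparation could also influence order. The buffer, with 5 mM magnesium and 100 mM potassium, supports folded rRNA and associated subunits, so general unfolding is implausible. Contact with carbon may perturb exposed arms, and purification may remove partners that hold them in particular positions. These possibilities would matter to a claim about the range of motion in translating cells. The proposed statement only explains the limits of a model of purified ribosomes, and wording it as an interpretation is sufficient.

The conclusion can be reported with high confidence from the preparation as planned. Suitable wording is: “The distal regions of the long rRNA expansion segments remained weak or unresolved after focused classification, consistent with flexibility relative to the 80S core, and were not modelled.”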